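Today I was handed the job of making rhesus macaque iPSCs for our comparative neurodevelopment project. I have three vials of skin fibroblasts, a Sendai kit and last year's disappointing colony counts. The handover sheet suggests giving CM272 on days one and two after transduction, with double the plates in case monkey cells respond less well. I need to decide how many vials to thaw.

What keeps the factors coming? Sendai's RNA replication does, and CM272 switches on interferon response genes that could stop it. The drug cannot reprogram anything alone, so doubling plates might just double my empty plates. The evidence is thin and comes from human cells, making this a precaution in macaques, but I must allow for no colonies whatsoever. I'll thaw according to last year's untreated yield and leave CM272 out. If we want its boost, I'll move to episomal plasmids and titrate the drug for use after transfection.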